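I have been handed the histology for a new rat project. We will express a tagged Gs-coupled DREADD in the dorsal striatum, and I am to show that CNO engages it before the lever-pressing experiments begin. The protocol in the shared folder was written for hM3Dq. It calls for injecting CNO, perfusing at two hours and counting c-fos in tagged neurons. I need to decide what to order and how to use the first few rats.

The protocol assumes that Gs will leave the same trace as Gq, and I cannot count on that. In mouse AgRP neurons, Gq-DREADD activation gives strong c-fos at two hours. Gs-DREADD activation instead raises phosphorylated CREB (pCREB) with no detectable c-fos increase, although it drives feeding for days. Possibly Fos needs more input there than CREB phosphorylation supplies. Rat striatum could behave quite differently, but with c-fos alone I could not tell a dead receptor from an unsuitable marker.

So I need to try both, with pCREB as my first candidate. I will give about three expressing rats CNO and three saline, then stain adjacent sections for each marker alongside known positive tissue. For each rat, I will score the percentage of tagged neurons that stain. The difference between treatments and the spread between rats will set the size of the main staining experiment, which will also include reporter-only rats given CNO. I will let c-fos count towards the verdict only if it tracks activation in this pilot.

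I am ordering both antibodies and reserving six rats.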